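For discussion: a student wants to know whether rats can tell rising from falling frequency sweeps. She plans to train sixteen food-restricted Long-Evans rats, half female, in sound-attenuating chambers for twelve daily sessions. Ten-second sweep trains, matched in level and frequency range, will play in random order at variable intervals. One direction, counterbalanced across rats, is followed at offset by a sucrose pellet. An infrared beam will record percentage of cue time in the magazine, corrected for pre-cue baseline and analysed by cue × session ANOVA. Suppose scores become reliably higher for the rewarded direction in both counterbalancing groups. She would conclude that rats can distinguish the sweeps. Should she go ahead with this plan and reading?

I want to work out whether anything besides the sounds could produce higher magazine scores during the rewarded cue. The dispenser click and the smell of sucrose are obvious candidates, but the pellet arrives at offset, after the scoring window. Random order and variable intervals stop the rats from predicting food by sequence or elapsed time. General hunger or attraction to the magazine would raise responding to both cues.

Could one direction simply be more arousing? Rising and falling sweeps need not be equally salient to a rat, and orienting could compete with magazine entry. However, a fixed bias would favour the same sound whichever was rewarded. Higher scores for the rewarded direction in both counterbalancing groups would be very hard to explain that way. Baseline subtraction shouldn't manufacture a difference either, since the rats cannot know which cue is coming.

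The subtler issue is what they listen to. Sweeps covering the same range in opposite directions necessarily start and end on different frequencies, so a rat might use onset pitch without representing direction as such. That would matter if she claimed that rats form a general category of rising or falling sounds, which would require transfer across frequency ranges. Her conclusion is only that they can distinguish these sweeps, and using onset pitch is one way of doing so.

Twelve sessions might be too few for a difficult discrimination, and rats can hear a difference without showing it at the magazine. Those possibilities would complicate a null result, but they don't weaken the positive result we are supposing.

I would go ahead with the plan and reading as they stand. The risk of getting that pattern without real auditory discrimination looks small, and I'm quite confident it would support her conclusion.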